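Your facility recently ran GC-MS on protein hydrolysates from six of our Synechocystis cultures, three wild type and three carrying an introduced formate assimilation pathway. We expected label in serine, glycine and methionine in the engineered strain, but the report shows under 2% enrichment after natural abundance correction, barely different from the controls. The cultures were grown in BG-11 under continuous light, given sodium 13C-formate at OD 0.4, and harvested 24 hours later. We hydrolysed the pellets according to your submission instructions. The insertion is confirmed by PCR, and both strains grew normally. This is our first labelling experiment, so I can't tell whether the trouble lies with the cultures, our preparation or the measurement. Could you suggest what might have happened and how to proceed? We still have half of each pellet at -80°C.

The likeliest explanation is that little formate was assimilated relative to photosynthetic CO2 fixation. Preparation is an unlikely cause, since poor hydrolysis reduces signal rather than enrichment. We can check the measurement by reviewing peak quality and the correction, and running a labelled standard.

First, check that the pathway is expressed, as PCR only confirms its presence. Use the remaining pellets for immunoblots, targeted proteomics or a formate-tetrahydrofolate ligase assay, if that is your entry enzyme. Also confirm full segregation with flanking primers, because Synechocystis carries many chromosome copies. Missing enzyme calls for a new promoter or ribosome binding site, and incomplete segregation for restreaking on more antibiotic.

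If the enzymes are present, suspect too little label or too much dilution. Try a pilot with 5 and 20 mM 13C-formate from OD 0.05 for four or five doublings, including wild type and an unlabelled culture. A culture given 13C-bicarbonate would test the whole workflow. Save medium at the start and end to measure formate consumption.

Methionine compared with aspartate is the most telling readout, since its extra carbon comes from the folate pool. Excess label there without serine labelling suggests formate enters but goes little further, while weak labelling everywhere suggests oxidation to CO2 and refixation. If protein remains unlabelled, LC-MS of free metabolites after a short pulse avoids dilution by older protein.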